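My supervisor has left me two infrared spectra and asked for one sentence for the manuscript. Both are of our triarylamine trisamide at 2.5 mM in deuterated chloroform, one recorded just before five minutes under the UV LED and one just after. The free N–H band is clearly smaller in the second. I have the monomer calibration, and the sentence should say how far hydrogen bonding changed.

A quick calculation would credit every lost bit of free N–H to bonding. Yet illumination makes radical cations, and a few percent can alter several times as many molecules' spectra, apparently by mixed-valence association. Subtracting radicals therefore won't rescue me.

I'll calculate α = 1 − A/A₀, where A is the free N–H area and A₀ its value for neutral monomer at equal concentration and path length. I'll write, "Bonding was X% before and at most Y% afterwards, which establishes no increase." New bands near 3200 and 1566 cm⁻¹ would suggest oxidation and wouldn't prove assembly.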